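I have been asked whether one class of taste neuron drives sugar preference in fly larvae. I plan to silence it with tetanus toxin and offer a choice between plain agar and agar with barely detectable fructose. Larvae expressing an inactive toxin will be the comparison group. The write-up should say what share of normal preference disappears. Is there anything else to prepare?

The faint stimulus catches my eye. With dilute pheromone, larvae expressing inactive toxin in one sensory pair score between non-expressing and silenced larvae. Weak sugar could show the same pattern, leaving my "normal" too low.

I'll add background-matched larvae carrying the toxin transgene and the driver's empty landing site, and test all three groups together. Their mean, B, and the silenced mean, T, give the share lost as (B − T)/B. I'll keep the inactive group to show how much loss requires active toxin, but take normal preference from B.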